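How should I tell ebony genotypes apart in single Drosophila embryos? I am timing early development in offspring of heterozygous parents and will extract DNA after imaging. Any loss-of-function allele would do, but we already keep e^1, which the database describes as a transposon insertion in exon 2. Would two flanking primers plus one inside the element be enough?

Use e^11 and genotype its deletion of about 500 bp. Locate the breakpoints in your stock and put primers outside them. A 950 bp wild-type band becomes about 450 bp, and known heterozygotes must show both. This allele gives no detectable Ebony protein, although its mRNA can be elevated.

The annotated e^1 insertion is an undependable target. Homozygotes can yield a wild-type-sized band, so even with three primers they would resemble heterozygotes or wild type. Experience varies between labs, so check your own dark homozygous adults. If they give that band, drop the assay.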